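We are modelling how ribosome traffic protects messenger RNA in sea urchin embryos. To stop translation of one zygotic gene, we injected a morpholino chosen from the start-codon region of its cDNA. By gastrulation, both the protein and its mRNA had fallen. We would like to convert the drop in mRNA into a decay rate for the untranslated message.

At steady state, mRNA equals production divided by the decay constant, so your conversion assumes unchanged production. But production requires splicing, and morpholinos also meet pre-mRNA. A junction-spanning oligo can cause intron retention with only about 12 consecutive bases paired, though evidence is sparse. One inside an internal exon can cause skipping, even at the start codon. Either would inflate your estimate.

Therefore, map the target genomically and run RT-PCR from flanking exons at your working dose. Seek products lengthened by the intron or shortened by the exon, compared with control-injected siblings, before fitting anything.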